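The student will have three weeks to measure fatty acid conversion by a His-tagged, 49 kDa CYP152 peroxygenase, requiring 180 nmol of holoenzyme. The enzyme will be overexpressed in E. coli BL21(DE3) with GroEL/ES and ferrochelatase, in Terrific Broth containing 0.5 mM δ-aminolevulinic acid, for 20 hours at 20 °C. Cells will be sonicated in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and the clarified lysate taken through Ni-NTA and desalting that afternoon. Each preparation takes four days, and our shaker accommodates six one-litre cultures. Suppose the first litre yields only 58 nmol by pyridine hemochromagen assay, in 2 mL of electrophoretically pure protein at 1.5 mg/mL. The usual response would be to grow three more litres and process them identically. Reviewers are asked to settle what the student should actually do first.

Your 58 nmol could mean either little protein or plenty of protein with little heme, and those call for different responses. The preparation contains 3 mg, which at 49 kDa is about 61 nmol, so heme occupancy is roughly 95%. Even allowing for error in the protein assay, there is no large pool of apoenzyme to rescue. Adding hemin or more aminolevulinic acid has little to offer the purified material.

Could protein be getting lost earlier? Some might be insoluble, left in unbroken cells or passing through the column. However, you already express at 20 °C with chaperones, 20 mM imidazole at pH 8.0 is an ordinary binding condition, and 3 mg is well below the typical capacity of even a millilitre of resin. Nothing points to a particular fault, and an optimisation round would cost the same four days as a preparation that should finish the job.

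The hemochromagen assay does count heme whether or not the enzyme is active, so I also wonder about damage. But purification is mild and completed in an afternoon, and desalting removes the imidazole that could coordinate the iron. You have no sign of inactivation, and the first conversion assays will test activity anyway.

That leaves quantity and time. Three more litres at the same yield give 174 nmol, bringing the total to 232 nmol against the 180 required. The new cultures need only average about 41 nmol per litre, so they could fall roughly 30% short and still suffice. They fit in the shaker together, and even if both preparations count against the three weeks, thirteen days remain. The student can also begin measurements with the first batch while the cells grow.

I am confident the usual response is right. Have the student start the three additional litres now and process them identically.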